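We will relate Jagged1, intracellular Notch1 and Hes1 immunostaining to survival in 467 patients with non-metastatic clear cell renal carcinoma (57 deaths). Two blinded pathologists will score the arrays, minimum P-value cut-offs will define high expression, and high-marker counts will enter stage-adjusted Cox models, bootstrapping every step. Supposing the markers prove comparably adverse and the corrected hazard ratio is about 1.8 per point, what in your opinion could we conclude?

Let's start with what the count throws away. We give each marker one point, which would cost us accuracy if one carried most of the risk or acted in the opposite direction. But we are supposing comparably adverse effects, so the best weights are already close to equal. With only 57 deaths, fitting three separate weights for correlated markers would probably add more noise than information.

Next, we have searched for the cut-offs with the smallest P-values, which can inflate a hazard ratio substantially. However, we repeat that search inside the bootstrap, so the correction addresses this very source of optimism. The exact thresholds may remain unstable, but leftover bias is unlikely to explain an effect as large as 1.8 per point.

Provided the corrected interval excludes 1, we can conclude that a higher count is associated with worse survival beyond stage in this cohort, and that the simple count is a reasonable summary. Each additional high marker means about 80% greater hazard at the same stage, implying roughly sixfold for three versus none if the trend is log-linear, though that extreme is imprecise. We would have an internally validated prognostic score, ready for testing with fixed cut-offs in another cohort, without having shown that Notch signalling causes the deaths.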